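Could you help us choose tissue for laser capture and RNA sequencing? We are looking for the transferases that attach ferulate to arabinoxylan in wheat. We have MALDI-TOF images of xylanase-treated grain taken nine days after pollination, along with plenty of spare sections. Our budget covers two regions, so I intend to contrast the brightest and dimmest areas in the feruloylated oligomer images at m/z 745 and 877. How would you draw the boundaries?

Remake the images before cutting, or you may select for acetylation genes. At this age, arabinoxylan carries so much acetate that the M+2 isotopes of acetylated ions at 743 and 875 can swamp both ferulate channels.

Treat spare sections with xylanase plus a CE6 acetylxylan esterase, after confirming on a standard that it preserves ferulate. Increase the esterase until 743, 875 and the other peaks in the 42 Da ladders disappear. Then divide the surviving 745 and 877 signal by the nonferuloylated oligomer signal, and draw your boundaries on that ratio image.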